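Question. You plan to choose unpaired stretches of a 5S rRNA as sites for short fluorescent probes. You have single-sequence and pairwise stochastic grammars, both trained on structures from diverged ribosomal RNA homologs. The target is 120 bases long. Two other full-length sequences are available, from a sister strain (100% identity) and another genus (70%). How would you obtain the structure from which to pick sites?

Model answer. One option gives a trained predictor an input unlike its training cases. Calibrations keep assuming their original circumstances, and err accordingly. An oxidant dose that only delays bacteria in broth can prevent all colonies on agar, probably because scattered cells cannot clear it collectively.

The pairwise grammar probably learned that conserved bases are usually paired. With the sister strain as partner, loops are as conserved as stems. Some would be predicted to pair, and usable probe sites would be discarded.

Such a grammar can overcall pairs in identical sequences. Relative to single-sequence folding, it recovers no more true pairs, while the percentage of its predictions that are correct falls about 7–10 points, though that size rests on one model. I would therefore use the pairwise grammar with the 70% homolog, which lies within the useful range of 55–80%, and pick sites from the target's predicted loops. Without that homolog, I would fold the target alone.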